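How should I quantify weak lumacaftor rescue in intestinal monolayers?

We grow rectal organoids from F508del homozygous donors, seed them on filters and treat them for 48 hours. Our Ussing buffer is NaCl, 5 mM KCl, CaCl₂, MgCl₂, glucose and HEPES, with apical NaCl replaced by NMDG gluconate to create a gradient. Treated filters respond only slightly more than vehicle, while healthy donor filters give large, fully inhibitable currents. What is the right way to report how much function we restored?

The usual first move is to divide by the healthy donor current and trust that any buffer effects cancel. Here they may not. Your buffer has no phosphate, and without it lumacaftor-rescued F508del current can be roughly 2.5- to 4-fold lower while wild-type stays the same. Phosphate only helps when apical sodium is present, so your NMDG solution needs changing too. The evidence is limited and concerns airway and rat thyroid cells, so test it in your intestinal cultures.

1. Add 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ to both baths, and remove 4.9 mM KCl. Phosphate in the organoid medium does not cover the recording period.
2. Replace NMDG gluconate with sodium gluconate. Use amiloride if sodium channel current interferes.
3. Store calcium and phosphate stocks separately. Mix, adjust to pH 7.4 at 37°C, and make sure nothing has precipitated.
4. Run treated, vehicle and healthy filters in these same solutions. Stimulate them identically, then define I as the current removed by CFTRinh-172.
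5. Report 100 × I(treated)/I(healthy), with the equivalent vehicle figure next to it.
6. Run matched filters without phosphate, supplying the missing 4.9 mM potassium as potassium gluconate so that potassium and chloride stay equal, and match the pH. If your cells share the effect, I(with)/I(without) will exceed one for treated filters and sit near one for healthy ones.

For a faster first look, add pH-matched phosphate apically to a treated filter in a phosphate-free bath that contains sodium. Watch for a rise within a few minutes, allow about ten, and finish with CFTRinh-172, because phosphate transport can carry current of its own.

Label your existing values as obtained without phosphate or apical sodium and as possible underestimates. Do not multiply them by a factor, since the size of the effect may differ with your cells and stimulation protocol.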